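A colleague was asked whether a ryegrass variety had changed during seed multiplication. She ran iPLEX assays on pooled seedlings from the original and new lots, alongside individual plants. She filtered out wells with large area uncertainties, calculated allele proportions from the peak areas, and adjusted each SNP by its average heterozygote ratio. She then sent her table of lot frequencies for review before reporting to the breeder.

The table should be recalculated with two changes.

The uncertainties belong in the calculation itself. Filtering leaves behind the small areas often assigned to absent alleles, and these make homozygous plants look partly heterozygous. She should compute x = area_A − uncertainty_A and y = area_B − uncertainty_B throughout, treat sums under about 3 as missing, and replace remaining negatives with zero. The proportion is then p = atan2(y, x)/(π/2), in radians. For scale, a false area of 3 beside a true 20 moves p by nearly 0.1. Subtraction can remove much of that, whereas two similar peaks keep almost the same balance.

Her heterozygote adjustment also anchors only the middle of the scale, although homozygotes can sit well inside its ends. Each pool should be interpolated linearly between that SNP's AA, AB and BB means, valued at 0, 0.5 and 1, and clamped to that range.

Because subtraction is supported only by cluster plots, she should inspect hers both ways and verify a pool against its individually typed seedlings, particularly for rare alleles.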